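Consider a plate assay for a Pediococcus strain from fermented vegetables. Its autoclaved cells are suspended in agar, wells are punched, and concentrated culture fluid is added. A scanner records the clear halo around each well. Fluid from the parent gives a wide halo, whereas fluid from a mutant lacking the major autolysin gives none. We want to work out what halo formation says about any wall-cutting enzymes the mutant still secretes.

Embed autoclaved cells of a verified, poorly cross-linked derivative of the same strain, keeping parental plates for comparison. The reason follows from how halos form. Clearing requires fragments to come free, and each fragment stays until all its attachments are cut. Fewer cross-links mean fewer attachments, so limited cutting should clear weakened walls while normal walls remain opaque. Cutting also depends on recognition, so switching strains can lose activity, and stripping wall polymers can help or hinder. Therefore pour both stripped and unstripped versions. This argument extends thin evidence from gels, which your parental comparison will test.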